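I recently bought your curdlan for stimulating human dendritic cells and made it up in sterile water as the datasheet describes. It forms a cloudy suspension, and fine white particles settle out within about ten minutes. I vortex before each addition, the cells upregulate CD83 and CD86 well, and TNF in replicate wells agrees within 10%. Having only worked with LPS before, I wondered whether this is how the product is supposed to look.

Yes, that is exactly how it should look. Unlike LPS, curdlan is insoluble in water, and its particulate form is what activates Dectin-1 effectively. Your CD83 and CD86 upregulation and close TNF replicates show that it is working and that you are dosing evenly.

You can carry on as you are, with a few habits to keep results consistent:

1. Keep vortexing just before each addition, using wide-bore tips if particles catch.
2. Do not filter or heat the suspension, since filtering removes the curdlan and heating can turn it into a gel.
3. Mix well while aliquoting so that each tube gets the same amount, and store as the datasheet directs.

You may also see particles in the wells with cells clustered around them, which is normal.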